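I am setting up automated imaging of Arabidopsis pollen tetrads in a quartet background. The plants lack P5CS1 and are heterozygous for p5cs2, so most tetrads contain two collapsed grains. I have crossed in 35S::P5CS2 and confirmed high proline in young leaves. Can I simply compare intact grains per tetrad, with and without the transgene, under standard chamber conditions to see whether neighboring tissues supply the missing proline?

Tetrad counts answer your question only if the flowers actually contain extra proline. A 35S-driven P5CS transgene can work in young leaves and then fall silent as plants flower, so two collapsed grains might merely reflect a lost supply. Selecting only stable lines may leave none.

When flowering begins, start watering with 5.84 g NaCl per liter (100 mM), twice weekly through your last collection. Keep salted and unsalted sets of the transgenic, the untransformed mutant and the quartet parent.

Assay proline in three or more inflorescence samples per set. Treated transgenics should come close to the untreated parent and clearly surpass treated mutants. Otherwise, do not interpret a lack of rescue. Support for this treatment is narrow, so recovery needs confirming in your background.

Image tetrads that developed under treatment, using less salt if the parent's grains deteriorate. Check the promoter's pattern with a GUS reporter, and confirm fertility through p5cs2 transmission onto wild type. Add a pollen-driven positive control and a tapetum driver before ruling out supply from neighboring tissues.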